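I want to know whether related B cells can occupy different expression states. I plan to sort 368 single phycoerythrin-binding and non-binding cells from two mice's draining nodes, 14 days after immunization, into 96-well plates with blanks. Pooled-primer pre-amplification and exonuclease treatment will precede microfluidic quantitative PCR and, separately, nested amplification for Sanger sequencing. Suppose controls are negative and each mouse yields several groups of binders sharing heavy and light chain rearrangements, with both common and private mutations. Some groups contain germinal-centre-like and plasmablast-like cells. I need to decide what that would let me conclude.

Suppose we announced mixed-state clones and were wrong despite clean blanks. Working backwards, we would need a cell to have acquired someone else's antibody sequence. Blanks sample only some wells, so they could miss sporadic transfer, and plasmablasts carry so much immunoglobulin RNA that a little could win a nested PCR in a neighbouring well.

What would that leave on our board? We would see copies of the donor's sequence, mixed traces, or one chain turning up with unrelated partners. Instead we have matched heavy and light rearrangements with shared and private mutations. Transfer would have to replace both chains and then supply the private changes. Polymerase errors could add an occasional difference, but direct Sanger sequencing reads the consensus, so they would have to arise very early. Getting that repeatedly, across several groups in both mice, is unlikely. Any mixed-state link resting only on identical sequences in adjacent wells deserves less weight.

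We could also have sorted a doublet, with one cell supplying the sequence and another much of the expression profile. Blanks can't see that either. But with singlet gating these should be a few percent at most, and they would tend to show both expression programmes or mixed traces. They would have to hit the decisive cell in each mixed group to explain our result.

Finally, unrelated cells might converge on similar receptors because they all bind phycoerythrin. That can explain shared V genes or a favoured mutation, but matching junctions in both chains together with common mutations make it a remote explanation.

So we could conclude that descendants of one B cell can occupy both germinal-centre-like and plasmablast-like expression states in the draining nodes at day 14, and that these families have diversified by somatic mutation. The snapshot would not tell us the direction or timing of transitions, whether the plasmablast-like cells actually secrete antibody, or how common this is among all responding clones.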